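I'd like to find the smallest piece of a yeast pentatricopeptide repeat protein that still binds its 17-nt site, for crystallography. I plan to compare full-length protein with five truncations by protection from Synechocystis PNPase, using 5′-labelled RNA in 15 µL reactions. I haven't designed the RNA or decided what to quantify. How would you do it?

Best answer: You are measuring binding through one of its consequences, so ask whether that consequence requires anything else. If it does, candidates can have the property you want and still fail. Microbiologists meet this when sticky cells don't register in a biofilm stain, since the stain needs them to grip a surface as well as each other.

The tempting design here, a downstream flank and a stalled band, has such a hidden requirement: surviving a collision with a processive nuclease. You could reject a compact construct that binds perfectly adequately.

Given a 3′ tail to load on, PNPase can eat through a short bound site without stalling, probably by knocking the protein loose. For one yeast protein of this kind, 8 nt seems to do it. Reports conflict, so try your full-length protein on both tailed and untailed RNA.

Start the truncations on RNA with 0–1 nt after the site and a 3′ hydroxyl. Bind trace RNA to about 1 µg protein for 20 minutes on ice, keeping constructs equimolar. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate. Quantify full-length survival against protein-only lanes, with BSA and nonbinding RNA controls. Map the winner's boundary separately, trying Dis3 on a tailed RNA.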